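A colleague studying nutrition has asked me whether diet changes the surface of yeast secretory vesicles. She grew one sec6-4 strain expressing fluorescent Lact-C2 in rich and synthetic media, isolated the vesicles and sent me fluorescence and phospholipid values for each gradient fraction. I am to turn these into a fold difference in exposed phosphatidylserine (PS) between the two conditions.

Each reading arises from probe bound to PS plus a background that needs no PS. That background changes with medium, possibly reaching two-thirds of the signal in synthetic cultures, so a raw ratio could invent or hide a nutritional effect. Its size is uncertain enough that I must measure it.

We will grow her strain beside probe-expressing sec6-4 cho1Δ cells, which lack PS, in both media, adding 1 mM ethanolamine throughout. Within each medium, I will subtract the cho1Δ vesicles' fluorescence per phospholipid from hers, and only then compare the remainders.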